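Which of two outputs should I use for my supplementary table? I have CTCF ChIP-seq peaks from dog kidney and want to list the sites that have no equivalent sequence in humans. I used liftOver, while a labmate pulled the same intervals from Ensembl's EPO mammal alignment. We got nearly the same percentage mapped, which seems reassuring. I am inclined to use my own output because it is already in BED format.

You have compared percentages, but you haven't compared which peaks mapped. Those resources are built independently, with different anchors and filters, so they can succeed equally often on different sites. Either failure list alone will probably overstate what cannot be aligned.

Use both. Make sure the assemblies match, set liftOver's minMatch to 0.1, and count an EPO hit whenever at least one dog base pairs with a human base instead of a gap. Join the outputs by peak ID and sort them into both, liftOver only, EPO only and neither. Only "neither" goes in your table, described as not alignable by either method. Dropping minMatch further is no substitute, as "Deleted" regions aren't in the chains.

Don't be surprised if around half of your failures turn up in your labmate's successes. That is a tentative expectation, especially for dog, and your join will give the real number. Since either source can misalign, also check that shared hits coincide, look at gene order beside some single-source hits, and try requiring more aligned bases.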